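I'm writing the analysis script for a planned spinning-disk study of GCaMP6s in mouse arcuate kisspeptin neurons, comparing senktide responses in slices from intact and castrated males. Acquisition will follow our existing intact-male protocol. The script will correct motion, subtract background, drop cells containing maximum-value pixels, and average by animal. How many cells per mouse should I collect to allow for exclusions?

Best answer: Extra cells make up for exclusions only when the losses are unrelated to the result. One of your filters depends on brightness, under settings designed for just one group. Because a treatment can alter how strongly an indicator fluoresces even in quiet cells, such a filter may remove mostly treated ones.

Here you could lose the castrated animals' brightest, strongest responders and average the weak remainder. That would understate the effect however many cells you collected.

With widefield GCaMP6f, these neurons can be several times brighter at baseline after gonadectomy, with seemingly equal indicator protein and no rise in event rate. They also respond more to senktide. Your indicator and microscope differ, so treat this as a suspicion to test before choosing a number.

Record a few slices from each group at a shared low laser power to compare baselines, then apply your strongest stimulus. If no power suits both, hold exposure and gain steady and adjust the laser to equalize resting histograms, logging its output. Have the script report exclusions by group and reason. Once saturation removes essentially no cells from either group, set your target from the losses that remain.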